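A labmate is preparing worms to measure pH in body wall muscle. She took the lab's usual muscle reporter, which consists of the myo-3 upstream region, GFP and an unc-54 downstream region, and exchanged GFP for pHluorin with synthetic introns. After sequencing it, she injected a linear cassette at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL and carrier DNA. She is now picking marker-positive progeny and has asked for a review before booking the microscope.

Her design is sound, and she should continue. A coding sequence swap can lose a tissue's expression when the pattern was established with a whole genomic gene and depends on that gene's introns. This happens with glb-12 in the somatic gonad, where the remedy is to co-inject the native introns as short PCR products.

Here, the starting reporter already labels muscle with only GFP between the same upstream and downstream regions. Those flanks are therefore sufficient, and exchanging one fluorescent protein for another removed no native regulatory sequence. She has no reason to amplify myo-3 introns or repeat the injections. The synthetic introns can stay, since they help expression generally.

The remaining work is routine. She should establish several independent lines and inspect at least ten animals, using the existing muscle reporter as a reference. A red pharynx shows only that an animal carries the array, so she should score the body wall muscle directly. Since some cells will have lost the array, she should take pH readings only from those with clear sensor fluorescence.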